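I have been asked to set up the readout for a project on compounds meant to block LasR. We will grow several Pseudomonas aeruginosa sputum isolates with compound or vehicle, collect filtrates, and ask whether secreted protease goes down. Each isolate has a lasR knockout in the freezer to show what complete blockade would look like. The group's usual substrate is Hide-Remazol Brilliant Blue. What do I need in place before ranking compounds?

First I need a readout that can tell each knockout from its parent. In some clinical backgrounds hide cannot, for unknown reasons, although casein and elastin both show a large loss. That could make me discard a useful compound.

I'll normalize filtrates for harvest OD600 and test every pair on hide and skim milk agar. For milk, that means 30 µL per 6 mm disk, 16 hours at 37°C, and clearing diameter minus 6 mm. Diluted parent filtrate will show whether the readings track a decrease.

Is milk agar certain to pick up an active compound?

No. It is known to reveal the missed loss in engineered mutants of early cystic fibrosis isolates grown in synthetic cystic fibrosis medium. How the substrates compare under partial chemical inhibition isn't established, so my knockouts and dilutions will run beside the treated samples.

I'll rank compounds on casein clearing wherever those controls respond. Hide stays only for isolates whose knockout it also detects under our conditions, and a flat hide reading won't disqualify a compound.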